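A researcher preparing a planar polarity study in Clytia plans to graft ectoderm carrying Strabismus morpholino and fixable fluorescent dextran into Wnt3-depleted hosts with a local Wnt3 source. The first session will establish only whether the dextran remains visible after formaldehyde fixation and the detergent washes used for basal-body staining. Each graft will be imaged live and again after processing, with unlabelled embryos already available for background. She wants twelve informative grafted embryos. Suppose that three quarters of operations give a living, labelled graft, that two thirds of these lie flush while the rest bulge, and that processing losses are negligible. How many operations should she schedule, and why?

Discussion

The number depends on what makes an embryo informative in this session. Three quarters of operations give a living, labelled graft, and two thirds of those lie flush, so half of all operations give a flush graft. Twelve flush grafts would take twenty-four operations on average, whereas twelve labelled grafts of either shape would take sixteen.

First consider whether bulging disqualifies a graft. It would matter in the eventual polarity study, where donor and host cells must form a continuous epithelium. Retention of the tracer, however, depends on formaldehyde crosslinking the amines on the dextran to surrounding proteins before detergent opens the membranes. That chemistry is the same in protruding cells. A bulge may look brighter because it is thicker, but each graft has its own live image for comparison, and negligible processing losses mean that bulges are not being washed away.

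Next consider the animal. Clytia makes its own green fluorescent proteins, including maternal protein supplied to the egg, so a green signal need not be dextran, and fixation can alter that background. The unlabelled embryos already available show how much glow belongs to the host, while the live image locates the patch. No extra operations are needed for this. Similarly, Strabismus knockdown and Wnt3 depletion disturb polarity and axial organisation, but neither should affect whether a fixed tracer stays inside cells.

Both shapes therefore count, and the calculation is twelve divided by three quarters, which is sixteen. The expected yield is eight flush and four bulging grafts. This is an average, and with independent outcomes there is a little over a one in three chance of falling short, usually by only one or two embryos. Any shortfall will be apparent at live imaging, before fixation.

She should schedule sixteen operations and process every living, labelled graft, adding replacements only if the live count is below twelve. The exact yield is uncertain, but there is very little doubt that bulging grafts can answer this question.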